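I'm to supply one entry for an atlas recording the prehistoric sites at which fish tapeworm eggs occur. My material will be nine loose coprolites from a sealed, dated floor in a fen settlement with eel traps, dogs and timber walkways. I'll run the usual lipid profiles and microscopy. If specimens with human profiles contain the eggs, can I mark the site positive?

One signature will be naming the producers, and signatures can belong to more than their supposed owners. A mouse tool for deleting genes in brown fat, I recall, also acts in a few brain cells. Likewise, coprolites with human lipids can be rich in dog DNA, so some of mine may be canine.

For that to mislead, though, my conclusion would have to depend on who passed the eggs, as a claim about human infection would. The atlas asks only where they occur, and either producer puts them on this floor.

I'll proceed without host sequencing, identify and photograph the eggs, and, if they're there, enter the site as positive, with no host specified.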